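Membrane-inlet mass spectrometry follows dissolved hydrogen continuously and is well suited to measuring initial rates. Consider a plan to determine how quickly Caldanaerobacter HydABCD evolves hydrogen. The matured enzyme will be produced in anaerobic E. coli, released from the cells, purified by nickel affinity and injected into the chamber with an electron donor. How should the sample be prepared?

Although convenient, B-PER extraction yields purifiable HydABCD with most or all hydrogen evolution lost. Detergent, oxidation or cofactor loss might be responsible.

Use protected sonication in full. Per litre of culture, add 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Sonicate at 20% amplitude for 40 minutes, resting 5 seconds after each 5-second pulse. Keep buffers nitrogen-saturated and all cell material argon-flushed. Purify the spectrometer's sample from this extract.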